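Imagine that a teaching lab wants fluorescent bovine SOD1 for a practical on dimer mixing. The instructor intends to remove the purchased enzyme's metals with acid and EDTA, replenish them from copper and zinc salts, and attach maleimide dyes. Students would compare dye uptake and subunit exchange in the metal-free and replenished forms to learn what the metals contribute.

1. Why is the usual check of metals and activity insufficient?

Neither measures the thiols these dyes need. Human SOD1 treated this way loses most of its free cysteine labeling, so the bovine enzyme deserves testing.

2. How can the instructor test it?

She should treat purchased, metal-free and replenished samples with fresh 5 kDa maleimide-PEG in SDS, then compare gel shifts alongside metal content.

3. Which stock should the class use?

If labeling survives, she can use replenished enzyme. If it drops, she should substitute unstripped enzyme with its metal content stated.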